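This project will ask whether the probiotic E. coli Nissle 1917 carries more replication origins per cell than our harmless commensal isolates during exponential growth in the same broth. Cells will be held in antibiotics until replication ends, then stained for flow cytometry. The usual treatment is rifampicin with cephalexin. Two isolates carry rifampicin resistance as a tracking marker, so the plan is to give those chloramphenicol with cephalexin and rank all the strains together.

A ranking built from two treatments may partly rank the treatments. In E. coli AS19 and MG1655, chloramphenicol leaves more chromosomes per cell than rifampicin does, presumably by allowing origins to fire for longer. A gap of that size, sometimes around 25 percent, could lift the marked isolates to the top of the table.

1. Start two or three exponential cultures of Nissle and of each sensitive isolate. The outcome of this comparison varies between laboratories, and these strains may not follow MG1655, so test them in your broth.
2. Divide every culture between rifampicin (300 µg/ml) and chloramphenicol (200 µg/ml). Paired portions begin with the same origins, so a consistent difference belongs to the treatment. Give the marked isolates chloramphenicol only, since rifampicin will not arrest them.
3. Add cephalexin (36 µg/ml) to all tubes at the same moment, and check that it blocks division in each isolate. Cells that divide will lower the count.
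4. Hold the tubes at 37 °C for a minimum of four hours. Do not time the incubation by the rifampicin tubes, which finish sooner.
5. Require separate DNA peaks and a qPCR origin-to-terminus ratio close to one, because unfinished chromosomes cannot be counted reliably. Passing this check does not show that initiation stopped on time.
6. Average the chromosome number over all cells in each tube, and compare the paired means. Treat the drugs as interchangeable only where they agree within the spread of replicates.
7. If they disagree, use one drug that gives complete runout across the panel. Avoid rescaling the marked isolates, since a factor from another strain may not apply to them.
8. Record the drug and dose beside every value, so that later users can compare like with like.

The resistance markers rule out our usual first choice as a common treatment. Rank this panel on completed chloramphenicol samples, and head the column "chromosomes per cell after chloramphenicol runout".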